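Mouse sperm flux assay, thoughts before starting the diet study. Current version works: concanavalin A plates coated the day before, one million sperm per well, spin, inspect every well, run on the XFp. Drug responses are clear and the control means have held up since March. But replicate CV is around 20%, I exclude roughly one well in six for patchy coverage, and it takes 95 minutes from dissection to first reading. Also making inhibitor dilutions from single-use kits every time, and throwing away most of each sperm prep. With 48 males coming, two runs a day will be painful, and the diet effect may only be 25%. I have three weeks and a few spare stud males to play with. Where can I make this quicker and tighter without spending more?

I'd try free-swimming sperm in uncoated wells, since patchy coverage probably drives both the exclusions and much of the CV. Your surplus lets you skip coating and inspection. Use about 8 million per well, because only 1% sit in the 2 µL measuring chamber. Mixing restores oxygen between readings.

Make one suspension per male at 100 million/mL, remix gently before every well, and dispense 80 µL with a wide-bore tip. Spin at 1,300 g for one minute in each plate orientation, remove the supernatant and resuspend in 200 µL assay medium. Mix for two minutes, wait one and measure three, discarding the first two cycles. Afterwards, mix and count each well, and divide its rate by the sperm in 2 µL.

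In week one, split stud preps to compare old and new loading, three wells each, over three runs, since a lower CV isn't guaranteed. Check that oxygen rebounds, baselines hold, your drug doses still work and each male yields the 24 million needed for triplicates. Otherwise, stay attached: load 50 µL without BSA, spin both ways with the brake off and top up slowly down the wall. If patches persist, try half a million per well, provided OCR stays well above background.

Week two is for timing. Calibrate during dissection and swim-out, with medium warm and ports already loaded. Time each step, cut the waiting and aim for about 60 minutes, checking that the baseline still holds steady. Also test frozen aliquots of reconstituted kit inhibitors against fresh ones. The kits specify same-day use, so if responses weaken, make one fresh set each morning for both runs.

The biggest saving is two males per plate, one per diet, in triplicate with positions alternated. That makes 24 runs over 12 days. Leftover sperm can go toward duplicate counts, motility and a frozen pellet. The second count matters because counting errors feed straight into your rates.

A 20% well CV becomes about 12% for a triplicate mean. With 24 males per diet, and assuming 20% biological variation, you'd have over 90% power for a 25% effect, so even the current assay should do. Check that assumption against the controls since March. Week three is for rehearsing a full day and fixing the exclusion rules, applied blind to diet. Drop any change that hasn't clearly helped by then, and use one format throughout.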